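Mosquitoes will feed on blood whose plasma has been heated to 56 °C, but their resident Wolbachia bacteria then miss the rise in transcripts that follows an unheated meal. The customary heating disables some blood components, and a real response goes unseen.

Frozen spores of a microsporidian parasite can still infect their usual nematode host yet fail in a barely susceptible species. Storage probably weakens them, whether through freezing or ageing, and the host range appears too narrow.

Both materials pass a casual check after routine temperature handling, because only their most delicate property has gone.

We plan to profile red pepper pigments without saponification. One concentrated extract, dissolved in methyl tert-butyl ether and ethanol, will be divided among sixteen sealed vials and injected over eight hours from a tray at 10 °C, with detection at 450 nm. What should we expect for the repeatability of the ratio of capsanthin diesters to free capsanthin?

| Part | Blood meal | Spores | Pepper extract |
|---|---|---|---|
| Routine step | Heating | Frozen storage | Chilled queue |
| At risk | Wolbachia response | Infection of marginal hosts | Dissolved diesters |
| False comfort | Mosquitoes feed | Control is infected | Steady free pigment |

The table suggests that the ratio may slide downward with injection order, which could be mistaken for poor precision. It supplies no mechanism. The specific ground for suspicion is that another very apolar ester, zeaxanthin dipalmitate, can shed about a tenth of its signal per hour at 10 °C in this solvent, probably through crystallization. Pepper esters may behave differently.

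Because cooling could outweigh every other error, hold the vials at 20 °C, where zeaxanthin dipalmitate is stable, and extract with 0.1–0.2% butylated hydroxytoluene to limit oxidation. Before estimating repeatability, inject hourly for eight hours, regress each area on time, and calculate percent drift per hour as 100 × slope / intercept. If the diesters alone still fall, dilute and repeat.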